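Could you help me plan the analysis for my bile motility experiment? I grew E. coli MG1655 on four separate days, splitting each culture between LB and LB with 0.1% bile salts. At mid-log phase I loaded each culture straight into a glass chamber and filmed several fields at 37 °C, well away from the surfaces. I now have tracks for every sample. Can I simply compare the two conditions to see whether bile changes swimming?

Yes, compare them directly. Bile causes trouble when motility is judged from halos in soft agar, because as little as 0.1% can soften a 0.3% gel and let cells spread farther. Your cultures went straight from broth into glass chambers, so there is no gel to weaken. You also have no need to wash cells and transfer them to bile-free plates, which could let a temporary response fade. Yours were still exposed during filming.

Process every recording with the same tracking settings and minimum track duration. Use one criterion throughout to separate swimmers from cells that merely drift or jiggle. For each sample, divide the number of swimmers by the total cell count to obtain the motile fraction. Then calculate each swimmer's speed as path length divided by elapsed time, and take the sample median.

For both measures, subtract the untreated value from the bile value within each day. Report the mean difference and its confidence interval, treating the four days as your replicates. You can read a consistent difference as a change in swimming under these conditions.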